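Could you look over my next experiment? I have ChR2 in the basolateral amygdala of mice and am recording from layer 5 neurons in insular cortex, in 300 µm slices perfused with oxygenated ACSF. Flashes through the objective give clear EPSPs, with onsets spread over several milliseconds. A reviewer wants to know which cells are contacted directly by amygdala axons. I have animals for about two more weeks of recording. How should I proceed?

The usual test is tetrodotoxin (TTX) followed by 4-aminopyridine (4-AP), and its flaw is that it transfers poorly to living animals. There, with about 20 mW of light, direct EPSPs persist in 1 mM topical TTX alone, making the convulsant 4-AP unnecessary. You are recording in perfused slices, so that concern does not apply. Micromolar TTX reaches the whole tissue and normally removes direct responses along with indirect ones. Go ahead with the standard protocol.

1. Collect a stable baseline of 10 to 20 sweeps with brief flashes, spaced about 20 seconds apart. Note the amplitude, onset, light power and series resistance.
2. Wash in 1 µM TTX for five to ten minutes. Check that current steps no longer produce action potentials. Expect the EPSP to disappear, and draw no conclusion about connectivity yet.
3. Keep the TTX flowing and add 100 µM 4-AP. This is the decisive step, because blocking potassium channels lets ChR2 depolarize the terminals enough to release transmitter while intervening neurons still cannot fire. Allow about ten minutes, then repeat your flashes.
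4. Score a cell as directly connected if a response returns reliably above the noise. It may be later than the original and differ in size. Report the others as having no detectable direct input, since weak connections can be missed.
5. In several connected cells, add 10 µM NBQX and 50 µM AP5. The rescued response should vanish if it is glutamatergic.
6. Examine the injection site, and make sure that the insula contains no ChR2-expressing cell bodies that could supply local input.

Use a fresh slice for each drug sequence, because TTX washes out slowly. If no cells show rescue, check expression and light output, then try longer pulses or more 4-AP. For the reviewer, show traces from the same cell at baseline, in TTX, and in both drugs, together with the numbers of cells and mice tested.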